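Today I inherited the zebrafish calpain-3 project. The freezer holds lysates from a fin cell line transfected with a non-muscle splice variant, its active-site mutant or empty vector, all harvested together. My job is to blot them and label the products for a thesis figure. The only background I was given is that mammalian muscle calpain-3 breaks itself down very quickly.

The usual approach would be to label every smaller band autolytic and expect a clean mutant lane. That assumes the enzyme does all its own cutting. My mutant is still a potential substrate for fin cell proteases, and this splice form may barely cleave itself.

Even the human enzyme varies. In melanoma cells, hMp84 and its inactive version both leave substantial intact protein and similar fragments, while damage comes almost entirely from the wild type. The evidence there is limited and cannot decide matters for fish, so I should be ready for either a clean mutant lane or two similar lanes.

I will run all three lysates together, discount bands explained by the vector control, and divide fragment signal by fragment plus full-length signal. Only bands lost in the mutant get labeled as fully dependent on its activity. If the fraction holds steady, I will suspect other proteases, and if it falls partway, both routes. Before finishing the legend, I need a substrate assay and fresh cells lysed straight into denaturing buffer to exclude extraction damage.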